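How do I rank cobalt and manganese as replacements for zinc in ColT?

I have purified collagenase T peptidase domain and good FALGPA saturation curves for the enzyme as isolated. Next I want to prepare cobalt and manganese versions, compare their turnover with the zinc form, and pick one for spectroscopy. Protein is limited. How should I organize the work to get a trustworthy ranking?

The usual route is to remove zinc with 1,10-phenanthroline and add each candidate, but here that can make every metal look useless. After overnight phenanthroline, this domain fails to recover even with zinc, calcium or both. Establish that zinc rescue works before ranking anything.

Treat with 10 mM EDTA overnight at 4 °C, keeping a mock in parallel. Exchange into 250 mM Tricine, 400 mM NaCl, pH 8.2. Incubate portions for 30 minutes with nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both, then assay in matching buffers. Recovery needs both ions, so include calcium with every replacement metal too.

Fit v = Vmax[S]/(Km + [S]) and express Vmax relative to mock given zinc and calcium. Even good rescue is only about fourfold, because stripped enzyme stays partly active. Credit cobalt or manganese only with reproducible gains above the calcium-only sample, and don't assume your spectroscopy sample is zinc-free.

Labs disagree on this behavior, and it doesn't establish that other metals will load. Check recovery from both chelators on small aliquots before committing your stock.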